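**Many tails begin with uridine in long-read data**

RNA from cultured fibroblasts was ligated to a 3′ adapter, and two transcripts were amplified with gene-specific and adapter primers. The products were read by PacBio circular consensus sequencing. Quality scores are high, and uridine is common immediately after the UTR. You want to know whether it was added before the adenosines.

Prepare ribodepleted RNA-seq libraries from the same RNA, without adapter-anchored, gene-specific PCR. Ligation amplicons may exaggerate initial uridine, and neither accurate consensus calls nor reanalysis can exclude preparation bias. Gather a few dozen genome-checked junction reads per transcript. At each position, divide uridines by tails reaching it, then compare presence, frequency and location across methods. If they agree, look for uridine followed by adenosine in single reads before proposing an order. Otherwise, report a possibly technical amplicon observation and infer no mechanism. Evidence is too sparse for a numerical correction.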